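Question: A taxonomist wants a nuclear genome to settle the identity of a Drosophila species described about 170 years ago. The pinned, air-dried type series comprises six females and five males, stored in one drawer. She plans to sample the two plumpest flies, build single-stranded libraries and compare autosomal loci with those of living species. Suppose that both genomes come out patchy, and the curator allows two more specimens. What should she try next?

Model answer: Her specimens were ranked by how much material they started with, although size may also govern how well that material survived. Wherever preservation relies on water escaping, a thicker object tends to stay wet longer, giving enzymes and microbes more time to work. Identical storage afterwards cannot repair those first losses.

The plumpest flies are very likely females, which weigh about 1.8 mg alive against 1 mg for males. She may thus have sampled the worst of the series while believing it the best. Taking the next largest could waste her allowance, and declaring the smaller flies hopeless could abandon a solvable problem.

She should try two males. In such tiny dried insects, condition seems to matter more than quantity, and a male can furnish a good genome even at this age. Slower drying is only a possible cause, and findings vary among laboratories, so she should test the choice. After soaking the intact males in lysis buffer with proteinase K for two hours at 56°C, unshaken, she should sequence lightly and compare insert length, mapped fraction and duplication with the first pair. If the pattern applies, the males should look better. She should then sequence the best library towards at least 10× depth and 80% breadth.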